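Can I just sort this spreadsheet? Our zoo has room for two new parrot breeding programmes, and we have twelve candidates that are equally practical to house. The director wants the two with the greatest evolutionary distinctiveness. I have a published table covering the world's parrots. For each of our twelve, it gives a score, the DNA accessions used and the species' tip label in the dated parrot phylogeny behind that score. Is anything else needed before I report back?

Most people would sort by score and take the top two, and you should too. Sorting becomes risky when some contenders were absent from the phylogeny and had their scores filled in from relatives, because those values can run high or low depending on the method. Findings on that bias differ between labs, so check by recalculating on complete trees if you ever add such a candidate. Your twelve are all sequenced tips in the same tree, so their scores are comparable. Go ahead and report the highest two.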